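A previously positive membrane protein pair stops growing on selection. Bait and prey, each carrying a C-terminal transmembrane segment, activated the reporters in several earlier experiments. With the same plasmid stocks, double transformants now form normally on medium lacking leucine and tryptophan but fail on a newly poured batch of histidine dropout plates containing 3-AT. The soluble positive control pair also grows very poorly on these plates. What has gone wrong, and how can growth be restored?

The new plates are almost certainly at fault, because the soluble control is failing too. The likeliest error is too much 3-AT, from a miscalculation or a different stock. Next is a wrong dropout mix or omitted ingredient, such as adenine or uracil if the strain needs it.

1. Spot dilutions of both pairs and an empty-vector control on the new plates, on an old batch if any remains, and on fresh histidine dropout plates without 3-AT.
2. Supplement one suspect plate with histidine to about 20 mg/L and spot that too. Restored growth points to excessive 3-AT, whereas continued failure points to the base medium.
3. Repour with checked dropout mix, 6.7 g/L yeast nitrogen base containing ammonium sulfate, and 2% glucose, at about pH 5.8. Add fresh, filter-sterilized 3-AT once the agar cools to about 55 °C. A 1 M stock is 84 mg/ml, and 1 ml per litre gives 1 mM.
4. Compare 0, 1, 2.5, 5 and 10 mM alongside the previous working concentration, and use the lowest that suppresses the negative control.

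The transmembrane segments are unlikely to explain the change, since these same constructs worked before. Only if the control recovers and the membrane pair does not is it worth retransforming yeast freshly streaked from frozen stock and checking expression.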